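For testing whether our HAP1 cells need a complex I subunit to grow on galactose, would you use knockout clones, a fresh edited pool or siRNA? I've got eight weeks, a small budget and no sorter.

I'd use a fresh edited pool. HAP1 cells usually edit efficiently, and loss of complex I function gives a strong galactose phenotype, so you don't need every cell to be null. A pool also averages out clonal quirks and should give you an answer in four to five weeks.

Clone two or three guides against early shared coding exons into a Cas9 vector with puromycin resistance, and transfect each separately. Include a guide cutting a neutral site such as AAVS1 and, ideally, one against a core subunit such as NDUFS2. Start selection a day later for about 48 hours, usually at 1 to 2 µg/ml, checking the dose on untransfected cells. Recover for a week in high glucose with pyruvate and 50 µg/ml uridine. Estimate editing from Sanger traces with ICE or TIDE, aiming for at least 70% frameshifts, and blot if you have an antibody.

Wash and split each pool into glucose-free DMEM with either 10 mM galactose or 10 mM glucose, keeping glutamine and pyruvate identical. Use dialysed serum in both, because ordinary serum supplies enough glucose to blur the result. Count cells over four to six days, or use crystal violet, since MTT and ATP readouts depend on the metabolism you're perturbing. Control cells given 100 nM rotenone should fail on galactose while still growing on glucose.

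Sequence the survivors in both media too. If frameshift alleles drop out specifically on galactose with independent guides, you have good evidence of a requirement even when unedited cells take over.

Clones are better if editing stays poor, the phenotype is partial or you need a lasting line for rescue experiments. Limiting dilution needs no sorter, so seed two plates at 0.5 cells per well after selection as insurance. I'd skip siRNA, because residual complex I could sustain growth and leave a negative result uninterpretable.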